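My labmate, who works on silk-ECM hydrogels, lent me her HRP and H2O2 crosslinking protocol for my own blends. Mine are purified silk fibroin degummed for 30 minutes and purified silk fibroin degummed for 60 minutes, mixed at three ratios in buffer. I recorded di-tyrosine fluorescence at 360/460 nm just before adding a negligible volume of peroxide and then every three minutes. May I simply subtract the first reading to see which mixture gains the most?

Yes, go ahead. A starting baseline becomes misleading when wells contain digested ECM whose background falls during the first ten minutes or so with HRP and peroxide. Your labmate may therefore need ECM-only wells zeroed at their lowest point. Both of your components are purified silk, so that source of error is absent.

Calculate F(t) − F(0) for each well, using the reading taken before peroxide. Then average the replicates for each ratio and compare their plateau gains, taking the variation between wells into account.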